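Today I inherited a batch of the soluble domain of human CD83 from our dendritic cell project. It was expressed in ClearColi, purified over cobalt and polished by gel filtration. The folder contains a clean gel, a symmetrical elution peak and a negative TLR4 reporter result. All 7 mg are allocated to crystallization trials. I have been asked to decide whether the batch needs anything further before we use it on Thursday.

Seeing ClearColi beside a negative TLR4 result makes me check where this protein is going. Such batches can still contain bacterial material, probably lipoproteins, that activates human monocytes and dendritic cells. If I were adding it to those cultures, I would use polymyxin B resin and then assess it on monocytic reporters with plenty of CD14.

But the whole batch is going into crystallization drops. Nothing in a drop has receptors or mounts an immune response, so traces of those ligands cannot create a false biological effect. Resin treatment would cost me a day and possibly some protein without serving this experiment. I will leave out both the treatment and the extra reporter assay.

What I need is pure, uniform, soluble protein, and the gel and elution profile are encouraging. I will concentrate a small amount toward 10 mg/ml and watch for precipitation. If it behaves, I will concentrate the rest, spin out any aggregates, confirm the concentration by absorbance and set up our usual screens on Thursday.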